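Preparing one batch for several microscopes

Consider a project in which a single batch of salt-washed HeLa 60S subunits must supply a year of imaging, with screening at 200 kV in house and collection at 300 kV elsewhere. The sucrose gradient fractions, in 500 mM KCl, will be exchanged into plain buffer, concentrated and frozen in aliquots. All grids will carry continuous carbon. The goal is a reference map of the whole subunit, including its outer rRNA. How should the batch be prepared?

Plain buffer is attractive because sucrose reduces contrast. However, frozen subunits prepared with little sucrose can aggregate and lose peripheral rRNA order, even on continuous carbon. Changing microscopes cannot restore that order, and a resolution near 2 Å can conceal its loss, because the figure mostly describes the rigid core.

Aim instead for about 12% sucrose in the stock and 1.2% on the grid. Dilute the fractions sixfold in 20 mM HEPES pH 7.5, 10 mM KCl, 2 mM MgCl₂, 2 mM DTT and 8.56% sucrose. Concentrate on a 10 kDa filter and snap-freeze. A 2 µM stock, diluted tenfold in sucrose-free grid buffer, gives 200 nM subunits at the intended sucrose level.

These amounts give fewer aggregates, more even ice and a better-ordered periphery, and the contrast still permits resolution beyond 2 Å. The expansion segments and L1 stalk remain weaker than the core.

The evidence is limited, so a doubtful reader can prepare one pool both ways and compare. Because nobody has established whether concentration, freezing or grid making is the sensitive stage, retain sucrose through all three.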